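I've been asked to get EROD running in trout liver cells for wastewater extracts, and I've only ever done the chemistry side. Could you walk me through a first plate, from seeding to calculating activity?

I'd use RTL-W1 cells in a live-cell, 96-well assay, which measures CYP1A converting 7-ethoxyresorufin to fluorescent resorufin. Seed about 30,000 cells per well in 200 µL L-15 with 5 to 10% serum, leaving cell-free wells for standards. Grow at 18 to 20°C without CO2 for two to three days, until confluent.

Dose in triplicate with a TCDD series of roughly 1 to 200 pM, six dilutions of one extract, a procedural blank and solvent controls. Keep DMSO constant, ideally at 0.1% and no higher than 0.5%. Beta-naphthoflavone, at about 0.3 to 300 nM, is a safer reference for learning, though you'll want TCDD for dioxin equivalents. Expose for 24 hours, or 72 if persistent compounds are your focus.

Rinse with PBS and add 100 µL of 2 µM ethoxyresorufin in phenol red-free, serum-free medium or buffered saline with glucose. Intact cells supply their own NADPH. Protect from light and read every minute or two for 15 to 30 minutes at room temperature, at about 530 nm excitation and 590 nm emission. Include resorufin standards of 0 to 50 pmol per well in the same volume. Then rinse, lyse and measure protein with fluorescamine against BSA.

Divide each well's blank-corrected linear slope by the standard curve slope, then by its protein, to get pmol/min/mg. For example, 100 units/min at 500 units/pmol with 0.01 mg protein gives 20 pmol/min/mg. For equivalents, divide the TCDD concentration giving 10% of its maximum response by the extract enrichment factor giving that same response.

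Expect bell-shaped curves, because concentrated extracts can inhibit the enzyme or kill cells. Fit only the rising part, and check viability on a parallel plate so that a toxic sample isn't mistaken for a clean one.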